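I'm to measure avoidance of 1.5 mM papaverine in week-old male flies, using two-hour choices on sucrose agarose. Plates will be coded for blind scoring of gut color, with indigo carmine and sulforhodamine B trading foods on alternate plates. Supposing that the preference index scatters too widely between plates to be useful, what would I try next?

Scorer expectation is the obvious worry, but the plates are coded.

More interesting is that my variable touches my means of detection. If it impairs detection, I'll blame the behavior for the shortfall. Enzymologists face this when timing an enzyme's closure with a trapping ligand: a mutation slows the trap's chemistry, and closure wrongly looks slow.

My equivalent of the trap is the dye. Papaverine food makes indigo carmine less visible with time, for no established reason. On alternate plates, then, papaverine eaters could look unfed and mixed eaters red. Those plates would overstate avoidance and understate feeding, and I might mistake the split for noise.

I'd sort plates by dye arrangement and keep only those with red papaverine. Better, I'll run them all that way: 0.5 mg/mL sulforhodamine B with papaverine, and 0.25 mg/mL indigo carmine in plain sucrose. I'll alternate only positions, and measure dye preference on separate plates of red and blue sucrose.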